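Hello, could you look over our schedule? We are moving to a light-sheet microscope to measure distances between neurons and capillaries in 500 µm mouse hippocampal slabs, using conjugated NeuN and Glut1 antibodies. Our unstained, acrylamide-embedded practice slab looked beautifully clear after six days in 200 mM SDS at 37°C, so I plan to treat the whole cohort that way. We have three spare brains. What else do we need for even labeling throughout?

Please shorten the clearing before committing the cohort. In slabs like yours, one to two days generally labels best, and staining reaches less deeply by the third, probably because epitopes are damaged. Transparency won't reveal that, and a light sheet cannot recover antibody that never bound. The evidence covers few antibodies and other labs' experience is mixed, so test it on your spares.

1. Fix in 4% PFA for 48 hours at 4°C. Embed in 4% acrylamide without added PFA, which impairs labeling of both your targets.
2. Divide matched 500 µm slabs from each brain among one, two and three days of clearing. Use 200 mM SDS, 20 mM sodium borate and 20 mM sodium sulfite, pH 8.5–9, at 37°C.
3. Wash for a day in PBS with 0.2% Triton X-100, then heat in that buffer at 50°C for an hour. Avoid citrate boiling or anything above 70°C.
4. Stain with 5 µg/mL antibody at room temperature for just 18–24 hours, so that penetration differences remain visible.
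5. Image the full thickness, keeping mounting, orientation and acquisition settings identical.
6. Segment every plane in each channel. Calculate corrected signal as mean intensity inside the mask minus mean intensity outside, and plot it against distance from the slab face.
7. Compare the depths at which signal falls to half its maximum. Compare brightness too, because damaged tissue captures less antibody and can appear better penetrated while labeling weakly.
8. Select the duration that gives deep, bright labeling without substantially harming either target. If you also test heating or staining temperature, vary one at a time, then combine the helpful changes. Incompatible targets may need separate staining.
9. Run the chosen protocol with a full incubation, starting at three days, and confirm that both markers label the center. Then process the cohort.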